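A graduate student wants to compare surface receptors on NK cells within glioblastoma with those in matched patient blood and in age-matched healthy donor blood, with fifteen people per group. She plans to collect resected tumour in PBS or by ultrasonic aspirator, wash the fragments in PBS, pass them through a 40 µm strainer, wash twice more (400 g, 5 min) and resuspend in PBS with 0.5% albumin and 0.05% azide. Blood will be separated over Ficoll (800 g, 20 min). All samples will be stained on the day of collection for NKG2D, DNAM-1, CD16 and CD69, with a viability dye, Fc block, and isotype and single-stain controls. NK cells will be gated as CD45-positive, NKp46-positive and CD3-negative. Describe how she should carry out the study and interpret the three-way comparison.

The error her staining controls could not reveal is blood carried within the tumour, since circulating NK cells fall in the same gate and glioblastoma is vascular and NK-poor. However, washing the fragments before dissociation removes much of that blood. What remains would pull the tumour profile towards matched blood, so it could dilute a difference but would hardly create one. Erasing a substantial difference would require blood cells to dominate, which is unlikely in well-washed tissue. A distinct CD69-high, CD16-low population would argue against that.

Handling could also lower CD16 through shedding, but same-day, enzyme-free preparation limits this. She should keep samples cold and check that aspirated and intact specimens agree.

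She can proceed as planned, drawing blood at surgery, recording dexamethasone exposure, keeping cytometer settings constant and acquiring enough tumour NK events. She should compare percentages and intensities pairwise between tumour and matched blood to identify local changes, then compare patient with healthy blood to identify systemic effects of disease or treatment. I would expect lower NKG2D, DNAM-1 and CD16 and higher CD69 in tumour, with smaller differences between the blood groups. That would indicate a tumour-associated phenotype, although impaired killing would need a functional assay.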